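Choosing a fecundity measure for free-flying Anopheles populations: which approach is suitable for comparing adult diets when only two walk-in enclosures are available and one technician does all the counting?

I'd count eggs per female in a subsample. Let mosquitoes mate and blood-feed in the enclosures, collect 30 to 40 engorged females at random from each, and keep them on their diets. Two days later, cup them individually over wet filter paper for three nights. Report the proportion laying and clutch size separately, and photograph the papers so your technician can count later.

The enclosure is your true replicate, so run at least four fresh cohorts, swapping diets between enclosures each time.

If laying in cups is poor, dissect females three days after feeding and count mature eggs. If lifetime output matters more, count pooled egg papers in ImageJ and divide by starting female numbers. That is less work, but combines fecundity with survival and feeding success. It also misses stray eggs, so check any shiny floor, where gambiae may lay in darkness. If you find some, dimly light each dish overnight, near the resting site.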